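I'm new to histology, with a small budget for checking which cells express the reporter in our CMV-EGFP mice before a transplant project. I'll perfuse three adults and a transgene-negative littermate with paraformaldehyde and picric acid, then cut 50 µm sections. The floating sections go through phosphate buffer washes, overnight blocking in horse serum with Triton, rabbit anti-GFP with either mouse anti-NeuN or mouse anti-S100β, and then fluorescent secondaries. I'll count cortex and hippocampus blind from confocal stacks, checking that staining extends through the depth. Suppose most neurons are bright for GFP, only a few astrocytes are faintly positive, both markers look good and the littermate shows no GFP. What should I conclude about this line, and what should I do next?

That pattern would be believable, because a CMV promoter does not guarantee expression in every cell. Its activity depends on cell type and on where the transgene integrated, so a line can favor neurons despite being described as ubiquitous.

A partial loss of staining could look the same, however. If fixation hid much of the GFP in every cell, which cells would disappear first? Large, strongly expressing neurons could stay bright while thin, dimmer astrocytes fell below detection. Your markers, depth check and blank littermate would all still look fine.

Logic cannot tell you whether that is happening. Limited experimental evidence from brain fixed this way suggests that heating sections can uncover substantial astrocytic GFP that routine staining misses. Masking is the suggested cause, and the size of the undercount is uncertain.

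I would therefore make no claim about promoter preference yet. Split neighboring sections from each mouse, including the littermate, into two sets. Before blocking, give one set 15 minutes at 80°C in 0.1 M Tris (pH 8.0) with 50 mM glycine. Image both identically and compare the fraction of S100β cells containing GFP. If heating raises it without labeling the littermate, adopt retrieval before judging the line for transplants.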